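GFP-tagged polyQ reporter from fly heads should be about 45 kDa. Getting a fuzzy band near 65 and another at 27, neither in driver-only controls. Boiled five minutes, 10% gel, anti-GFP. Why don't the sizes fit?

Both bands probably come from your reporter, given the clean driver-only controls.

- The fuzzy 65 kDa band is most likely the intact fusion. Expanded polyQ migrates anomalously slowly in SDS gels, often as a diffuse band.
- The 27 kDa band fits free GFP, whose compact fold survives when the rest is degraded. Homogenizing heads straight into hot sample buffer will reduce it if cleavage happens during extraction. If it persists, it probably arises in the fly.

To confirm, probe with a polyQ antibody such as 1C2, which should recognize only the upper band. PCR across the repeat is worthwhile if you suspect the stock has expanded. Otherwise, carry on with the 65 kDa band as your soluble reporter, and transfer the stacking gel too, since aggregates survive boiling and lodge there.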